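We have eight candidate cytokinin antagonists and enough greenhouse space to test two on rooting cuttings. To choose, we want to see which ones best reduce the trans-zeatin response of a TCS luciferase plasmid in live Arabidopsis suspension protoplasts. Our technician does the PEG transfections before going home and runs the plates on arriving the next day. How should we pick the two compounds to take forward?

First secure a response large enough to inhibit. By morning, background luciferase will probably cover most of the reporter's induction, even in responsive cells, so you could end up ranking noise.

Run everything in one day. Supply luciferin (200 µM) six hours after transfection and collect an hour of baseline. Then add trans-zeatin (1 µM) or solvent, each with and without each compound. Rank compounds by how much they shrink the zeatin-minus-solvent curve area, distrusting any that also dim the solvent wells. Check nearby rest times first, since this schedule derives from one culture.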